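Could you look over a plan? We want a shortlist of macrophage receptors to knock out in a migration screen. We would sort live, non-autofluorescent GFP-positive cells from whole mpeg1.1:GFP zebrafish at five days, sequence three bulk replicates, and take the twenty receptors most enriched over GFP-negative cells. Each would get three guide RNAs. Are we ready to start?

Your list depends on one promoter being active in just one cell type across an entire body. Promoters often turn out to serve other lineages in places nobody originally checked. A standard mouse driver for vessel lining, for instance, also labels the placental tissue facing maternal blood, probably because its gene is active there as well.

In your ranking, a receptor confined to some other green population could score very highly, being almost absent from the negative fraction. You could spend guides on genes that macrophages never express.

Those populations exist even at five days. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils express mpeg1.1 in their own right, so your GFP and autofluorescence gates will admit them. Get independent evidence of identity before ranking. I would cross in red mfap4, sort double-positives and test whether epcam, flt3, eomesa and mpx, markers of those four populations, fall relative to total green cells. If they don't, build the shortlist from macrophage clusters in single-cell data.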